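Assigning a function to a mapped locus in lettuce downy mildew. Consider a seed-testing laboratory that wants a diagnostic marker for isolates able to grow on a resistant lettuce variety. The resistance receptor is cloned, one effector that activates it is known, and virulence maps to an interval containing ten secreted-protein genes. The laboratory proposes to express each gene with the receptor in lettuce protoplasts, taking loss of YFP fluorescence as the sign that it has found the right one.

A screen for death finds recognised effectors, but a virulence locus can instead encode a suppressor. In wheat powdery mildew, the trigger AvrPm4 is largely conserved, and virulence on Pm4 maps to SvrPm4, which causes no death with Pm4b alone. A pairwise screen scores such a gene as negative. The following procedure allows for both possibilities.

Begin by examining the known trigger's position, sequence and expression in a few isolates of each phenotype. Where its variation tracks virulence, start with pairwise tests. Where it lies outside the interval and is intact and expressed in both groups, design the first screen to detect rescue as well.

Next, establish that receptor plus trigger kills lettuce protoplasts. Do this before relying on another species, since a pair that kills host cells can be silent elsewhere. Include reporter-only, trigger-only and receptor-only controls, and lower the receptor dose if it causes death by itself.

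Then comes the essential comparison. Clone every candidate from both a virulent and an avirulent isolate, and test each allele with receptor alone and with receptor plus trigger. Bring all mixtures to equal DNA with GUS plasmid. Receptor-dependent death without the known trigger indicates recognition. Less death than with receptor plus trigger only, specific to the virulent allele, indicates suppression. Keep pairwise-negative candidates until both readings are available, and check any hit against isolate phenotypes.

Is this certain to reveal the gene? No. Even for SvrPm4, direct suppression is secure only for one allele in wheat protoplasts stably overexpressing Pm4b, and its role in infection is inferred from association and linkage. The lettuce locus could act in some other way, so a negative plate would not exclude a candidate. Nevertheless, the added wells require no knowledge of mechanism, and without them a suppressor cannot be seen. If the trigger is conserved, expressed and outside the interval, include them in the first screen.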